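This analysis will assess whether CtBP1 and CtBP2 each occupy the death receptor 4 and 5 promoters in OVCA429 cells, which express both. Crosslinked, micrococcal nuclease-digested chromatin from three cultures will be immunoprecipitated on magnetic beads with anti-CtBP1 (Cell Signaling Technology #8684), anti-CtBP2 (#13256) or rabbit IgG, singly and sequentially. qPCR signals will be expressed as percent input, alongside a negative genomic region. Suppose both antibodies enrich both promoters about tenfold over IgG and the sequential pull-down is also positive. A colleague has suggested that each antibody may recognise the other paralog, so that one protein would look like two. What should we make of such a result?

I begin with what ChIP assumes. It works most simply for proteins that touch DNA and have a distinctive epitope, whereas CtBP1 and CtBP2 are similar corepressors recruited through other proteins. Indirect binding makes crosslinking less efficient, but that would tend to lose signal, and tenfold enrichment suggests capture is adequate.

The colleague's suggestion is reasonable, since the paralogs are roughly 80% identical, and cross-reaction could make the sequential pull-down positive too. But they have divergent stretches that allow selective antibodies, and these reagents are sold as recognising the individual proteins. For one protein to look like two, the antibody against the absent paralog would have to recover the wrong protein about as well as the other antibody recovers its intended target. A few percent cross-reaction would leave it near background. One paralog would also have to be excluded from both promoters, although both are expressed, bind the same recruitment motifs and form mixed oligomers. I find that combination unlikely. ChIP after knocking down each paralog would test it directly, but I would not hold the interpretation for that.

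I also wonder whether accessible, nuclease-digested promoter chromatin might simply stick to the beads. Input normalisation accounts for uneven digestion, and IgG measures stickiness at the same loci, so neither readily explains a tenfold excess. The planned negative region will show whether the antibodies enrich chromatin generally.

With that region near background, I would take the result as good evidence that CtBP1 and CtBP2 each occupy the death receptor 4 and 5 promoters in OVCA429 cells. A sequential signal above a second-round IgG control further supports their presence together on at least some of the same chromatin fragments. It does not by itself show direct DNA binding, a heterodimer or repression of these genes.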